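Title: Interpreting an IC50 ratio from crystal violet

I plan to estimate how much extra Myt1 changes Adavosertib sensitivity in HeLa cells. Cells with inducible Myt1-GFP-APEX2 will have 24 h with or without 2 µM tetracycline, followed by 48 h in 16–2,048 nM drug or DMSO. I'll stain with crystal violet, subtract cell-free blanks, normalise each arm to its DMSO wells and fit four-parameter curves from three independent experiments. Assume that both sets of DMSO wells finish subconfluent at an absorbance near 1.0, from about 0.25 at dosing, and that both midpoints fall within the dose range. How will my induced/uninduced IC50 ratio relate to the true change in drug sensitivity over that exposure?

If I'm an induced HeLa cell, I spend a day accumulating Myt1, which restrains my Cdk1. Could that park me in G2, safe from Adavosertib simply because I have stopped cycling? It would have to slow me substantially compared with my uninduced neighbours. Yet both DMSO arms rise from 0.25 to 1.0, about two doublings in 48 hours, with room still to grow. Arrested cells can enlarge and bind more dye, but matching a fourfold increase that way is unlikely. I am almost certainly still cycling when the drug arrives and while it acts.

Once Wee1 is inhibited, I may enter mitosis prematurely, die and wash away, or merely stall and still stain. The assay mixes those fates, and complete stasis would leave about 25% of the control signal. But both arms share that starting fraction and growth rate, so neither gains an artificial advantage, and both midpoints are bracketed by the doses.

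I therefore expect the induced/uninduced IC50 ratio to be a fair estimate of the true change in sensitivity over those 48 hours, without a growth-rate correction. A ratio of two would mean that about twice as much drug is needed for the same half-maximal effect on attached biomass.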